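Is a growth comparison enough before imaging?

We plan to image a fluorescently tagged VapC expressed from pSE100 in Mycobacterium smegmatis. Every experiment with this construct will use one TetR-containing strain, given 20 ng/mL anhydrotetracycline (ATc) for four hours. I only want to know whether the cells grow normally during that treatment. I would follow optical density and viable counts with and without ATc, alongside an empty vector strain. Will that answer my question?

It will, because you would be measuring growth under the only conditions you intend to use.

Induction becomes misleading when people use it to declare a vapC gene non-inhibitory in general. Rv3320c on pSE100 shows why: adding ATc gives a negative result, but M. smegmatis with no TetR is transformed at least a thousand times less efficiently by it than by empty vector. Anyone classifying genes therefore needs that transformation comparison too.

Your construct, however, will always be in the TetR strain at a fixed dose. Even a dramatic loss of colonies in a repressor-free host would not change whether your imaging cultures grow normally, so that extra transformation has no bearing on your decision.

Split each culture, add 20 ng/mL ATc to one half and solvent to the other, and sample at the start and at intervals through the four hours. If the induced strain keeps pace with the controls, state that growth is normal in that strain at that dose and duration, and proceed with the imaging.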